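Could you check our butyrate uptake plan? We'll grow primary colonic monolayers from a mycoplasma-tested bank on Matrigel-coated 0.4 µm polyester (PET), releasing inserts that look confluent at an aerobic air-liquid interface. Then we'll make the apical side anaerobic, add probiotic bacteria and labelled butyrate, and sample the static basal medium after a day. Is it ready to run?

Contamination is the usual worry, but your bank is tested. I'm more concerned that inserts pass inspection in easier conditions than they will work in. A shortfall can stay invisible until demand rises. Cells depleted of the export protein SEC23A, for instance, ship modest cargo loads almost normally and lag clearly under heavy ones, probably because a related protein covers light duty.

Your heavy load is anoxia plus bacteria. On that membrane, healthy-looking sheets can lose most cells within a day of coculture, so you could mistake leakage for uptake.

Use 8 µm PET with a thin collagen I film, since large pores alone prevent confluence. Anchor it by treating the membrane with plasma, aminosilane and glutaraldehyde. Gel 200 µL of neutralised 1 mg/mL collagen in a 12 mm mould, dry at 40 °C for at least five hours, rinse, and coat with 1% Matrigel.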